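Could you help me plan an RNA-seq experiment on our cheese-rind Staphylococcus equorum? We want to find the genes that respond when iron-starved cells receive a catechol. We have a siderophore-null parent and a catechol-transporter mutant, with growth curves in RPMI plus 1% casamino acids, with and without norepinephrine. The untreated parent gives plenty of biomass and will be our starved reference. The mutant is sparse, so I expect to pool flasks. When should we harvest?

Hold off on choosing a time, because your reference may already be receiving catechol-bound iron. Casamino acids can include catechol-like carriers, which would explain a dense untreated parent beside a sparse mutant. You could end up sequencing two catechol-fed conditions and missing the response you want. The carrier has not been identified, and the evidence covers only two staphylococcal species, so check your system first.

1. Wash both strains and culture them without norepinephrine in RPMI with or without casamino acids. Duplicate the set with about 20 µM FeCl₃. Look for a parent advantage that comes with the supplement and disappears with iron, then verify that complementation repairs the mutant. If iron leaves the gap open, investigate a separate defect.

2. Move to unsupplemented RPMI if its iron-replete yield is adequate. Failing that, supply filter-sterilized purified amino acids that cover any auxotrophies, using as little as gives good growth with iron. Put this medium through step 1 as well. Chelex treatment is no substitute, as organic ligands may remain.

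3. If you cannot give up the hydrolysate, set aside a single lot. Find a level of heat-inactivated horse serum, starting at 0.05–0.2%, that halts the untreated parent yet permits rescue by 50–200 µM norepinephrine. Retitrate if the lot changes, and use the same serum level in every sample.

4. Commit to sequencing only when both strains barely grow without ligand, both recover with excess iron, and norepinephrine rescues just the parent. Check that cultures do not turn acidic, which can open a ferrous iron route.

5. Record new curves. At each time, subtract each strain's untreated blank-corrected OD from its treated value. The benefit should diminish in the mutant and reappear with complementation.

6. Harvest around the time the treated and untreated parent curves begin to separate. Truly starved cultures will be thin, so increase their volume to obtain enough RNA.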